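Absorbance is used to follow the decomposition of Prussian Blue nanoparticles. Yet moving them from water into neutral buffer lowers their peak within seconds, through a reversible pH effect. Against a water reference, that drop is scored as damage. Whenever two things feed one reading, crediting it all to one exaggerates that one.

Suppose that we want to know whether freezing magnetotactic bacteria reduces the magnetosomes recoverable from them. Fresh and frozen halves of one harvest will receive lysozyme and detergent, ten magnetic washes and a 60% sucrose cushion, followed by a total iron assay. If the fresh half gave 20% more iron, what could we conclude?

This reading may also have two sources. Free magnetosomes correspond to real decomposition, and unlysed cells to the pH effect, although no time-zero reading can subtract them. If freezing helps lysis, the fresh half could lead merely by retaining more cells.

We could not conclude that freezing costs yield. Whole cells can survive both washes and cushion, and perhaps only 25–45% of their iron is magnetite; broken cells lose the rest. At 90% lysis, with cells and particles recovered equally, the calculated overestimate is 25–45%. Count DNA-stained cells before and after lysing each half, and search both products by electron microscopy. If cells remain, sonicate cold, in pulses, for 20 minutes and repurify before comparing iron.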